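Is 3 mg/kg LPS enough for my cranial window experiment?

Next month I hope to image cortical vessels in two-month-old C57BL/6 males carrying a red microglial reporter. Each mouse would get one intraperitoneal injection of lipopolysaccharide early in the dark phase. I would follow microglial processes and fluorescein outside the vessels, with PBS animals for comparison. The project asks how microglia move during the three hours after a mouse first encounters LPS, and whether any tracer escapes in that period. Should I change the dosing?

No, one injection suits this project. Dosing becomes a problem in C57BL/6 mice when you need substantial fluorescein leak in animals that survive to the following day. There, an evening dose of 3 mg/kg may do too little, and going to 5 mg/kg can be lethal. People in that position should test two 2 mg/kg doses, an evening apart, against a single dose in their own animals, since experience varies between labs.

Your window is the three hours after the first encounter with LPS. A second evening's dose would come long after it closes. If you imaged after that dose instead, you would be watching microglia with a day of inflammation behind them. You also have no need to force a leak, because whether tracer escapes that early is part of your question.

Take baseline images, keep anesthesia, tracer timing and acquisition settings the same in both groups, and score the movies blind to treatment. Then give the planned 3 mg/kg once and image for three hours.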